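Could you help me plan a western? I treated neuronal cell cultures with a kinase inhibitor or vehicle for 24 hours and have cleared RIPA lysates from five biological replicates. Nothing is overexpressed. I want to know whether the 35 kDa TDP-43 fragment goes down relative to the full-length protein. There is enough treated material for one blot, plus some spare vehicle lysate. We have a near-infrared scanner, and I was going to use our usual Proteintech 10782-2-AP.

Order Abcam ab57105 before you thaw those samples. Your usual antibody can give an excellent full-length band while failing to show the basal fragment, even though its immunogen overlaps it. You could lose over half the fragment, as can happen with GSK3 inhibitors, and never know.

1. Try both antibodies on the spare vehicle lysate, since the evidence for this preference is limited and labs disagree. You need a fragment band with room to fall by more than half and still be measured.
2. Run the real samples on a 4–12% gel and wet-transfer to PVDF.
3. Incubate with ab57105 at 1:1,000 overnight at 4°C. Switch your near-infrared secondary to anti-mouse.
4. Scan once for unsaturated full-length protein, then use a brighter view to find the fragment. Measure each where it is unsaturated, watching for spillover from 43 kDa.
5. Subtract local background. Express both bands over the loading control, and fragment over full-length, all relative to vehicle.

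If both fragment ratios fall, report less soluble fragment. Showing reduced cleavage would take further experiments.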